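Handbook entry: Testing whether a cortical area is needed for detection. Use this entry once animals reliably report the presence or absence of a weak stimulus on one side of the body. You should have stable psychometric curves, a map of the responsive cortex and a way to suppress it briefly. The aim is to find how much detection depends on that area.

1. Interleave contralateral, ipsilateral, bilateral and unsilenced trials. The ipsilateral side is not a neutral control: silencing it can favor "yes", while contralateral silencing favors "no", exaggerating the deficit.
2. Match suppression per site, so the opposing biases can cancel.
3. Include stimulus-free trials in every condition, because false alarms reveal bias.
4. Check that false alarms return to baseline bilaterally, since results across labs are mixed.
5. If they do, estimate the sensory contribution from the bilateral drop in d′ = z(hit rate) − z(false-alarm rate). It may be much smaller than one-sided silencing suggests.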